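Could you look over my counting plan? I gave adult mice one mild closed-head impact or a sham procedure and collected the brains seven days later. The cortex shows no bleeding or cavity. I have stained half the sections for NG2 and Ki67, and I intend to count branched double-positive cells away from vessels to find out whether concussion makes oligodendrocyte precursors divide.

Dividing microglia can label for NG2 and keep their branches, even where tissue looks undamaged. Their numbers rise roughly eightfold a week after 10 Gy in young adult rats; your impact may differ, so measure their contribution. Stain the remaining sections for Iba1, NG2 and Ki67 together. In confocal stacks, accept a Ki67+ nucleus as a presumptive precursor only if its own cell body is NG2+, Iba1− and off the vessels. Do this in shams too, then compare densities. Otherwise, a microglial reaction could pass for precursor division.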